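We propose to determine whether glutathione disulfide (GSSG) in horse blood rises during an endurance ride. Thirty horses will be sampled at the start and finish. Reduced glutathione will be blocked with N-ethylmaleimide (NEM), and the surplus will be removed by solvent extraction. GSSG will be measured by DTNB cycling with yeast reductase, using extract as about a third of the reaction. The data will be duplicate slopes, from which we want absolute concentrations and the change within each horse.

We will extract with octanol, because the solvent strongly affects the rate. For neutralized standards under these conditions, the usual dichloromethane removes about half of it, chloroform somewhat more and ethyl acetate the most. Octanol retains nearly all. Dichloromethane would therefore be expected to reduce sensitivity and could give values twofold low against unextracted standards.

Fresh blood will be diluted tenfold in hypotonic buffer and immediately exposed to about 2 mM NEM for two minutes. We will add 5 µL of 60% trichloroacetic acid (TCA) per 150 µL and centrifuge. Perchloric, sulfosalicylic and metaphosphoric acids are excluded, as they slow cycling far more even when neutralized.

About 150 µL of supernatant will be mixed vigorously with 750 µL of octanol for two minutes and spun for 30 seconds, and the upper phase will be removed. There will be three extractions and no evaporation. The aqueous phase will be added to 350 µL of 0.2 M phosphate buffer, pH 7.4, with 5 µL of 2 M Tris base, and assayed. Standards and blanks will follow the same route.

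Is this certain to work? It works in human blood, where it agrees with HPLC, and its success does not depend on the likely but unconfirmed idea that dissolved solvent inhibits the enzyme. We expect it to work in horse blood, but that is not guaranteed. Before the ride, we will extract a blood-free NEM/TCA mock with octanol, bring it to pH 7.4, add GSSG to 200 nM and compare its blank-subtracted rate with that of equally spiked, unextracted buffer. If it lags, we will recheck the acid, pH and NEM. A mock cannot reveal effects of the blood itself, so we will also look for close to 100% recovery of GSSG spiked into equine samples.

We will then calculate dilution-corrected concentrations from the octanol-processed curve and report the mean paired change with its 95% confidence interval.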